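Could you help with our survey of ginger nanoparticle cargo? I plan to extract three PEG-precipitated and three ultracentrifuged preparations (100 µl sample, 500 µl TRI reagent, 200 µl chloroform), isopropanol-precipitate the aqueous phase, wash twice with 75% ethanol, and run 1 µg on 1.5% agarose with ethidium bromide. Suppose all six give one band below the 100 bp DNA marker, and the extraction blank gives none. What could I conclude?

Ethidium reports DNA as well as RNA, so short DNA fragments could give this band. However, acidic TRI reagent sends most DNA to the interphase and organic phase, and 100 µl of lightly buffered sample is unlikely to defeat that separation. DNA would have to dominate the extract to explain the band, whereas trace carryover is more likely. PEG does not stain this way and is absent from the ultracentrifuged samples, while the blank excludes reagent contamination.

The gel says less about the RNA's origin. Without any microRNA, tRNA and fragments of longer RNA would still run together here, because 1.5% agarose barely resolves them and a DNA ladder sizes them poorly. Likewise, RNA bound outside particles could be collected by both methods and would look the same.

The reasonable conclusion is that both methods recover short nucleic acid, very probably small RNA, with no detectable long RNA. This does not establish microRNA identity, identical cargo or, with equal masses loaded, equal yields. RNase versus DNase digestion of the extract would confirm its identity. Calling it enclosed cargo requires protease and RNase treatment of intact particles, with and without detergent.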